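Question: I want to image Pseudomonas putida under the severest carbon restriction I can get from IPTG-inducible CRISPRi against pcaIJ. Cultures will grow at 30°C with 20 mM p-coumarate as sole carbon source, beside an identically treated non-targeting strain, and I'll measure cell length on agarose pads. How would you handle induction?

Best answer: Most people would worry that dCas9 itself changes cell shape, but your non-targeting strain covers that. I'd think more about imposing a handicap on a population that still has to expand, since its least handicapped members leave the most descendants. Cloners meet this when phage-defence plasmids come back broken, possibly because working copies harm the host.

Your cells wouldn't even need mutations, because knockdown varies among identical cells. Induction during lag may favour weakly repressed ones, leaving you photographing fairly well-fed bacteria.

That explanation is unproven, but inducing in early exponential phase slows this system about fivefold, against threefold from inoculation. Start from a washed, uninduced preculture, wait until ln(OD) climbs linearly, then add IPTG to 0.25 mM. Make sure more than three doublings remain, because existing enzyme must dilute out. Image when the growth rate bottoms out, roughly seven hours later.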